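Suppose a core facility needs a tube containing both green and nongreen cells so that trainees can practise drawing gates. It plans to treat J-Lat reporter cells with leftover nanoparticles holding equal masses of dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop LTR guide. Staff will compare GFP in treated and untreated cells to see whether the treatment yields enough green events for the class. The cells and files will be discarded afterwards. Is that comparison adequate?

Start from the sources of green cells. Let U be the fraction that is green without treatment, B the change caused by the mix regardless of targeting, and G the further change due to targeting. The treated fraction is then T = U + B + G, and subtracting the untreated fraction gives T − U = B + G.

This sum causes trouble when the aim is to judge a guide. Excess MPH can activate the J-Lat reporter without a targeting guide, so B may be mistaken for G. Isolating G then takes a matched mix with a scrambled MS2-loop guide, which measures U + B.

The facility, however, only wants cells for gating practice. A cell that makes GFP because of MPH serves as well as one that makes it because of the guide. The quantity needed is T, which is measured directly, while untreated cells show where the negative population lies. No division between B and G could alter the decision.

Set the gate on untreated cells as planned, and use the treated tube if it holds enough green events for the class.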